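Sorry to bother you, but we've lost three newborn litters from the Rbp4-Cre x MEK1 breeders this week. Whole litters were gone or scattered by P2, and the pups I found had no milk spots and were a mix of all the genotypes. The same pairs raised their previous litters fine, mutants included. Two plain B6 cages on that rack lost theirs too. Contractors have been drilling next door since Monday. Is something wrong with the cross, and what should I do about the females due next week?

The drilling is very likely the cause, and your cross looks fine. These pairs have raised mutants before, the losses span all genotypes, and the B6 cages were hit too. Noise and vibration make mothers abandon or eat newborns, which fits the scattered pups and empty stomachs.

For the females due next week, I'd do the following:

- Ask the facility manager to move them today to a quiet room well away from the work, ideally on another floor, since vibration travels through the structure. Carry them in their home cages, with their usual companions.
- Do the last cage change three or four days before birth, keeping the old nest and adding a shelter and about 8 to 10 g of nesting paper.
- Leave the cages unopened until about P5 if you can, checking daily through the wall for gathered pups and milk spots. Postpone marking and genotyping.
- If they can't move, use the rack farthest from the drilling, pull it clear of the wall and add vibration-damping pads. Ask whether the contractors can pause around the due dates.
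- For precious litters, line up a foster mother, ideally a CD-1 with pups within a couple of days of the same age. If pups are scattered and have no milk several hours after birth, warm them, rub them in her bedding and transfer them.

Tell the vet about the losses, and have staff check the water supply and the light and temperature logs, since building work can disrupt those too. If litters still die somewhere quiet, or you see diarrhea or sick adults, refrigerate any freshly dead pups and submit them for necropsy and infection testing.

Keep the pairs that lost litters, as they should breed normally once things settle. If the males were present at birth, those females may already be pregnant again and due in about three weeks, so move them as well.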